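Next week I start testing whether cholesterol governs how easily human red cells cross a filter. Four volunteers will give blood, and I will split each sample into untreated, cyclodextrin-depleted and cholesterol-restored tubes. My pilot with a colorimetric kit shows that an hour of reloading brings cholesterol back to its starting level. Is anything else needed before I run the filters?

Add live imaging, because your kit will pass cells whose cholesterol is back but whose rim domains are still gone, and such cells can remain hard to filter.

Incubate some of each tube with the cholesterol reporter mCherry-D4 at 0.55 µM for 25 minutes at 20 °C. Rinse, keep spreading time constant, and score rim and central domains separately by confocal microscopy. Call a tube restored only when domain number and rim proportion also match that volunteer's untreated cells. There is no validated cutoff, so choose margins beforehand from untreated replicates.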